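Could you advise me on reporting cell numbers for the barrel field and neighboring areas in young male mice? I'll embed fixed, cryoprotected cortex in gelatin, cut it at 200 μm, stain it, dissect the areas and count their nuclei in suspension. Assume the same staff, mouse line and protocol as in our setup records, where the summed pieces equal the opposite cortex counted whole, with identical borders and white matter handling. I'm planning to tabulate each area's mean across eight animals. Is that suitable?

The usual approach is to average the regional counts as measured. Its weakness is that sectioned, microdissected mouse cortex can sum to a quarter to a third less than the intact opposite side. Your records settle that question, though, because this same workflow already agrees with properly matched whole cortex. You have no gap to correct and need no further control.

For each area, multiply the nuclear concentration by the suspension volume, allowing for any dilution. Then report the mean and spread of those unadjusted counts across your eight mice.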